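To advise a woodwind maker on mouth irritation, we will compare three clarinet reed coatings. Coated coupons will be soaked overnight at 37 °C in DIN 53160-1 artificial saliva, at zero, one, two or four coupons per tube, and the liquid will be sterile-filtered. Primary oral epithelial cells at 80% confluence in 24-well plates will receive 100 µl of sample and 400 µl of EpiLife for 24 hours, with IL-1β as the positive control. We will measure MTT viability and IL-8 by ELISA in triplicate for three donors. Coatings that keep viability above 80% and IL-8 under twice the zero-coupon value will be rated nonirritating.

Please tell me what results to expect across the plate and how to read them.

Your zero-coupon wells may be less neutral than they look. Standard EpiLife keeps calcium scarce, at about 0.06 mM, which holds the cells in a proliferative state. The DIN saliva contains roughly 1 mM, so a one-in-five addition brings the wells to about 0.25 mM. That is enough to start tightening junctions and promoting differentiation in nearly confluent oral keratinocytes. I am fairly sure of the calcium rise, but much less sure how far it will shift IL-8 or sensitivity within a day. Because every extract shares it, normalization would hide the shift, and blunted cells could pass a mild irritant.

The saliva also dilutes nutrients and lowers osmolarity, but 80% medium should sustain the cells for 24 hours. Donors will probably differ considerably in baseline IL-8, which comparison within each donor handles.

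Expect healthy zero-coupon wells, perhaps with more tightly packed cells, and a severalfold IL-8 rise with IL-1β at little cost to viability. An inert coating should stay flat from one to four coupons. An irritating one should raise IL-8 and then lower MTT, and its IL-8 may fall at four coupons because fewer cells remain to make it. A plateau could simply mean that the saliva is saturated with a poorly soluble ingredient.

I would run the comparison with medium-only wells added, and give IL-1β both in plain medium and in 20% blank saliva. If the blank saliva leaves baseline values similar and the IL-1β response strong, apply your thresholds at every loading in each donor, treating low IL-8 alongside low viability as toxicity. If it markedly raises baseline IL-8 or flattens that response, a failing coating still counts against itself, but a pass is inconclusive. For the maker, describe a valid pass as no irritation detected from substances that leach into artificial saliva.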